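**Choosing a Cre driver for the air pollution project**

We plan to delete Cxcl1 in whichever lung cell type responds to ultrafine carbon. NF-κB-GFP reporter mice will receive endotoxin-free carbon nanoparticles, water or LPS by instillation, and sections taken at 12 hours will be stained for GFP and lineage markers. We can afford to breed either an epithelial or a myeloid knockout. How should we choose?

1. Keep unstained cell types on the shortlist. Anti-GFP staining can be blank 12 hours after these particles even when LPS stains strongly, although the exposure induces epithelial chemokines and recruits neutrophils in wild-type mice.
2. Isolate type II cells and macrophages from each group, since mixed samples cannot show who made a transcript.
3. Measure Cxcl1, Cxcl5, Tnf and Il1b by qPCR, which needs no GFP signal. Accept a negative only if that population answers a positive control.
4. Choose the driver for the population that induces Cxcl1 over its own water control.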